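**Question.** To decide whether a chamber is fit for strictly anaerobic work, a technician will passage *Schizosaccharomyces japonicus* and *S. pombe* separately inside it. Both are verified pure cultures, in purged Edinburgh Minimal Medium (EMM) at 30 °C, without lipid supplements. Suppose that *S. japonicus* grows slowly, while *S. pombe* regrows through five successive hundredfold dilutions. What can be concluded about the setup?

**Model answer.** Equipment is being judged by a biological response. If that response varies between laboratories, the equipment may be blamed unfairly. Anaerobic growth of *S. japonicus* in EMM is such a response: it can approach aerobic rates at 37 °C without added sterols, but results are mixed for unknown reasons. Anyone relying on it should pilot it under their own conditions.

To mislead here, however, that variability would have to affect the deciding observation. *S. pombe* is an obligate aerobe, whose reserves allow only a few divisions without oxygen. Five hundredfold dilutions demand more than thirty. Whether or not EMM is also holding back *S. japonicus*, the usual reading stands: oxygen contamination is indicated, and the setup should not be passed.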